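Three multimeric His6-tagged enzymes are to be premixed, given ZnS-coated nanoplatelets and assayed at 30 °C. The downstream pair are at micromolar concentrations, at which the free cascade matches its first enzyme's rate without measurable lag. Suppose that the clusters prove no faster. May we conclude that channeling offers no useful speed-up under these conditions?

Premixing invites doubt, because tightly binding components probably stay wherever their arrival puts them. In dilute cascades, loading in pathway order at 10-minute intervals can raise flux, especially with fresh quantum dots before each enzyme, while reversal can lower it. Results differ among laboratories, so a dilute cascade calls for a direct comparison.

Better placement helps, however, only if intermediates are slow to reach the next enzyme. Here abundant downstream enzyme already consumes them as fast as they appear, and no arrangement can deliver product faster than the first step supplies it. The conclusion stands for these concentrations, and the premixed preparation is adequate.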